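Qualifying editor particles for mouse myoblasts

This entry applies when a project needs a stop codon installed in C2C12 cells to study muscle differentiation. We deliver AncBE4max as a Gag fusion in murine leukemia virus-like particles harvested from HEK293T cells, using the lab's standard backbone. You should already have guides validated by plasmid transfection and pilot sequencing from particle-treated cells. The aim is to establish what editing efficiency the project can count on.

1. Before accepting the pilot figure, rebuild the fusion with human-optimized Gag codons encoding the same protein. Native Gag can restrict production of the attached editor, however well that editor expresses alone. Choose human codons because the myoblasts only receive finished protein.
2. Preserve the editor, tag, cleavage site, export and localization signals, and Gag-Pol helper, so that any difference has one cause.
3. Prepare both versions together to limit batch effects. Each 75 cm² flask gets 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Compare Cas9-to-p30 ratios by ELISA, since p30 alone also counts empty particles. About twice the cargo is plausible.
5. Titrate both preparations, then compare each locus at a matched dose. Gains vary by site and need confirming in myoblasts.
6. Read cargo and editing together. A joint increase shows that supply was limiting. Unchanged cargo calls for checking fusion expression and the fusion-to-helper ratio. Extra cargo without extra editing points toward guide loading, release, uracil repair or deamination.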